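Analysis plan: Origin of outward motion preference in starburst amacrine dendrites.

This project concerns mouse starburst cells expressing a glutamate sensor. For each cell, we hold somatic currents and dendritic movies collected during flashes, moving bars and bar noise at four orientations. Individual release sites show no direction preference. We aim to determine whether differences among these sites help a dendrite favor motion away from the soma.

The primary analysis will estimate each site's space-time receptive field. Somatic maps will be secondary, because pooling can hide size, orientation and surround gradients, which can rival kinetic gradients even among inputs with matching kinetics. We will regress all four properties on position along the dendrite's preferred axis, grouping by cell and animal. We will then sum the fitted sites, equalize one property at a time, and report the selectivity lost. Because support for these mechanisms is computational, any attribution will require successful prediction of withheld motion responses at several speeds.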